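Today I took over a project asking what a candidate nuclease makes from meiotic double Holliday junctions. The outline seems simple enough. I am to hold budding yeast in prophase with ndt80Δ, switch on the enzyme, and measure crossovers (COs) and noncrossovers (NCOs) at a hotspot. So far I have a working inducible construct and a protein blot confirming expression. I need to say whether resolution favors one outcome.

I must stop new double-strand breaks after the junctions have formed, and let the background settle before inducing anything. The arrest leaves breakage running, so fresh intermediates keep turning into NCOs. My nuclease would probably consume some of them. An uninduced control would then overstate the background in my induced cells, and subtracting it could turn a true 1:1 into apparently almost pure COs. That mechanism is inferred, but I can check the distortion by inducing with and without continuing breaks.

First, I need an ndt80Δ diploid with HIS4::LEU2, Gal4-ER and the GAL1-driven nuclease. Adding REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1 lets rapamycin evict a required break protein from the nucleus. Sgs1 stays, since crossover-designated junctions form poorly without it.

Second, I will stain Zip1 until 80–85% of cells are fully synapsed, at roughly seven hours, and split them into 1 µg/mL rapamycin and vehicle. Breaks should fade in about an hour, which I will verify beforehand.

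Third, I will take eight-hour samples, split both cultures into 4 µM β-estradiol and vehicle, and follow all four through twelve hours.

Fourth, I will cut psoralen-crosslinked DNA with XhoI for junctions, and use XhoI with NgoMIV to score products as percentages of lane signal. On two-dimensional gels, mostly interhomolog double junctions should vanish as products emerge.

Fifth, I will require flat junction, CO and NCO curves with rapamycin alone, against rising NCOs without it. Any drift means checking depletion and waiting longer.

Finally, I will compute (final CO − CO at induction) / (final NCO − NCO at induction) for cells given both drugs. Values well above one indicate CO bias. My benchmarks will be matched Cdc5 inductions in mus81Δ, which should be biased, and mlh3Δ, which should be near one.

One hotspot cannot settle small differences, and this design will not reveal the enzyme's share of normal meiosis.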